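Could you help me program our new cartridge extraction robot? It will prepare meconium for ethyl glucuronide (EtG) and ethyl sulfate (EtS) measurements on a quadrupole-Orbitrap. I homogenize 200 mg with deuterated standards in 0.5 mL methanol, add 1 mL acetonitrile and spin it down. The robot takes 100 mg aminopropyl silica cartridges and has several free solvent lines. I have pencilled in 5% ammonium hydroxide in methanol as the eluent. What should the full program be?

Put the ammonia in acetonitrile, and follow it with two strengths of formic acid. Methanolic ammonia recovers standards well, but also releases meconium components. High mass resolution cannot restore any signal they suppress in the source.

Fill the reservoirs freshly, since ammonia and formic acid evaporate, and set each solvent delivery to 1 mL.

1. Condition with methanol, then 1% aqueous formic acid.
2. Load your supernatant, rinse with methanol and dry for 3 minutes.
3. Deliver 5:95 ammonium hydroxide (25% stock)/acetonitrile into vial A. EtS comes off, while EtG and the impurities remain.
4. Send 1% formic acid in methanol to waste, followed by methanol, and dry for 3 minutes. This clears impurities without stripping EtG, but is only established after step 3.
5. Deliver 3% formic acid in methanol into vial B to recover EtG.

Evaporate each vial under nitrogen at 50 °C before combining the residues in 100 µL of 0.1% aqueous formic acid. Pooling earlier creates ammonium formate, which suppresses ionization.

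During commissioning, assay every fraction from spiked meconium. If step 4 contains EtG, lower its acid strength or volume.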